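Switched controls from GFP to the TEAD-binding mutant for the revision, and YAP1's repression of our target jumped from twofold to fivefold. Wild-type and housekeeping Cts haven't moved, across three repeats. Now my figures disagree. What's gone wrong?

Probably nothing has gone wrong with the assay, but your two controls aren't equivalent. If the wild-type and housekeeping Cts are unchanged, the target must be about 2.5 times higher with the mutant than with GFP, or roughly 1.3 cycles earlier. YAP1 is doing what it always did, and the baseline has moved.

My best bet is that the mutant raises the target, so using it as the baseline exaggerates repression. TEAD-binding mutants aren't necessarily inert: in virus-positive Merkel cell carcinoma cells, they can raise T antigen expression while wild type lowers it. The cause is unknown, and your target needs its own check. The mutant retains its other interaction domains, so it could activate the gene through another transcription factor, or compete for partners that any endogenous YAP1 or TAZ needs for repression. The next possibility is that GFP lowers the target through expression stress or a different backbone or DNA dose. If the controls were run months apart, a batch effect is also possible, though the steady wild-type values argue against it.

To separate these, run untreated cells, empty vector, GFP, mutant and wild type together in three biological repeats, matching backbone, total DNA and cell density. If the lines are inducible, normalise each to its uninduced culture before comparing with GFP. Blot for YAP1 and measure CTGF and CYR61 alongside your target.

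If GFP matches empty vector and the mutant sits above both, the mutant is active and twofold is your answer, even if it leaves CTGF and CYR61 unchanged. A fall in those two would suggest interference with endogenous YAP1, so try a lower dose with wild-type and mutant protein matched. If the mutant matches empty vector and GFP sits low, GFP is the problem, fivefold is the better estimate, and the key GFP panels need repeating. If it stays ambiguous and your cells express YAP1 or TAZ, knock them down, which should raise the target if they normally repress it.

For the revision, plot everything against one neutral baseline, with the mutant as its own bar, and don't pool the two sets of fold changes. Your original figures can stand if GFP checks out. Explain that a fall with wild type and a rise with the mutant, each against GFP, supports TEAD-dependent repression, while the fivefold figure combines that repression with the mutant's own effect.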